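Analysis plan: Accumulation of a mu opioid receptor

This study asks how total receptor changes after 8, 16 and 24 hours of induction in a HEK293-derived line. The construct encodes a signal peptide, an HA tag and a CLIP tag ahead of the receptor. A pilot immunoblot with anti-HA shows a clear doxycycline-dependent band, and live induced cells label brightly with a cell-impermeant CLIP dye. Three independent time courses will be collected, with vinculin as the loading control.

Total receptor will be measured with an anti-SNAP antiserum that also binds CLIP. This choice matters most, because anti-HA can give a convincing inducible band on such constructs while missing the predominant mature, N-glycosylated species, even under denaturing conditions. If the immature share changes over time, the shape of the curve would also be wrong.

1. Each experiment will include parental cells, uninduced cells and every induction time. An additional culture will receive about 6 µM tunicamycin throughout induction to prevent N-glycosylation.
2. Cells will be lysed in buffer containing 1% Triton X-100, 0.5% deoxycholate and protease inhibitors. Cleared lysates will be heated in reducing sample buffer at 60–65 °C, never boiled, and separated on 4–12% Bis-Tris gels.
3. Duplicate blots of the same lysates will receive anti-SNAP/CLIP or anti-HA and be imaged without saturation. HA data will be admissible only if the band patterns match.
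4. Bands will be assigned on the anti-SNAP/CLIP blot, since anti-HA may be unable to show loss of the mature form. Receptor bands must be absent from parental cells. The slower band that tunicamycin replaces with a faster one will be scored as mature, and the faster as immature.
5. After background subtraction, the primary outcome will be (mature + immature) / vinculin. The secondary outcome, mature / (mature + immature), will track processing.
6. The trend will be checked by near-saturating radioligand binding to membranes, which reports binding-competent receptor, and by impermeant CLIP labeling, which reports surface receptor. Bright surface labeling alongside only an immature band will suggest that the antibody is missing mature receptor.
7. If a SNAP-tagged partner is introduced, each construct will first be blotted alone to check for overlap, because the antiserum detects both.

Support for this precaution is qualitative and narrow, so step 3 will decide whether our construct is affected. We will not rescale the pilot data, as no correction factor exists. Nor will we rely on enzymatic deglycosylation to restore HA detection, because direct masking by glycans is unproven.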